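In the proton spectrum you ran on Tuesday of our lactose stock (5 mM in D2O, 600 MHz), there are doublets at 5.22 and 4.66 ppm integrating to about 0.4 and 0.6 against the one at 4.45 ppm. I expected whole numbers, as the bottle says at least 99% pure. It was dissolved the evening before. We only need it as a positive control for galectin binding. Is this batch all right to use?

Yes, go ahead and use it. Those integrals are just what pure lactose should give in water.

The doublets at 5.22 and 4.66 ppm are H1 of the reducing glucose in its alpha and beta forms. These interconvert by mutarotation and settle at roughly 40:60 within several hours at room temperature, so your overnight sample had reached equilibrium. The doublet at 4.45 ppm is galactose H1, which falls at almost the same shift in both forms and counts as one full proton. Your whole number is the sum of 0.4 and 0.6. Even a bottle labelled alpha-lactose gives this mixture once dissolved.

The mixture doesn't matter for your control. Galectins recognise the galactose and the adjoining part of the glucose, and both anomers bind. Affinity is modest, typically a Kd of around 0.1 to 1 mM depending on the galectin and conditions. For STD, I'd start with 1 to 2 mM lactose and about 20 µM protein, alongside a lactose-only blank. For a competition control, 10 to 50 mM is usual for thorough blocking, so you would need a stronger stock, say 200 mM in assay buffer.

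If the bottle is the monohydrate, use 360.3 g/mol rather than 342.3 when weighing. Freeze the stock in aliquots, since sugar solutions readily grow microbes.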